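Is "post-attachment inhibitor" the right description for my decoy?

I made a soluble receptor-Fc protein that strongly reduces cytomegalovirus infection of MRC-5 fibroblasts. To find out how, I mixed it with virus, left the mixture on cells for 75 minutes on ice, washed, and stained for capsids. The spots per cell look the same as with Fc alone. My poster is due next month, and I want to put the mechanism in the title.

Measure binding at 37°C, and score penetration separately, before using that title. Ice may reveal only loose tethering, so your decoy could pass that test yet halve what warm cells keep. Expose warm cells to pretreated virus for 20 minutes, replace it with medium containing the same protein, and fix after a further 100. Count all capsids, external and internal, then use an envelope label to find the proportion that shed their envelope. Fewer capsids suggests weakened stable attachment, while a smaller proportion suggests blocked penetration. Support for this discrepancy is limited, so check early time points to exclude degradation.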